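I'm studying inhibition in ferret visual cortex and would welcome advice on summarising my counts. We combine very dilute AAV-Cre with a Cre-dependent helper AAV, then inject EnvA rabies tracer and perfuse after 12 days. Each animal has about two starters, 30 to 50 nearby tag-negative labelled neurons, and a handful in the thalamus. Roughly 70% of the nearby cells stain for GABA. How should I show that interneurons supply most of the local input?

First find out how many of those neighbours appear with no starter present. Cre-independent TVA expression can admit tracer into cells whose tag is undetectable. If this favours interneurons, it could create your majority, and a test against 50% would miss the problem.

1. Omit AAV-Cre in several ferrets. Keep helper and tracer batches, doses, coordinates and sampling unchanged. Perfuse at 12 days, as later or earlier collection changes the count. Background in mice is no substitute.
2. Verify that the thalamus stays clean, and note the largest local control count, Bmax.
3. For each experimental animal, take its local non-starter total L and GABA-positive count C. Assume all background is GABA-positive and compute (C − Bmax)/(L − Bmax). For illustration, 28 of 40 with a Bmax of 20 falls to 8 of 20, or 40%.
4. If L is at or below Bmax, skip the fraction but retain the animal, reporting its local labelling as indistinguishable from background.

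Present control counts beside both fractions. Claim a majority among labelled inputs only if it survives.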